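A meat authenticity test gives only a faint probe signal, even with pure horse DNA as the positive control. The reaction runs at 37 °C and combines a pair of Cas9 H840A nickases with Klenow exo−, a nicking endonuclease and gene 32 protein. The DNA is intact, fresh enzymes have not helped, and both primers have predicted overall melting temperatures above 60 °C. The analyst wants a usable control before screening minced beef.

Recalculate each primer's nearest-neighbor melting temperature using only the 3′ bases lying between the two protospacers, and lengthen that portion until it exceeds 50 °C. Leave the flap-binding portion alone, since its value matters little. The overall figure misleads because Klenow apparently halts at the opposite Cas9, leaving first copies that offer the returning primer nothing but this inner stretch. Gene 32 protein destabilizes the pairing further, so short stretches leave copying linear. The 50 °C figure is a working rule; with different enzymes, compare several lengths.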